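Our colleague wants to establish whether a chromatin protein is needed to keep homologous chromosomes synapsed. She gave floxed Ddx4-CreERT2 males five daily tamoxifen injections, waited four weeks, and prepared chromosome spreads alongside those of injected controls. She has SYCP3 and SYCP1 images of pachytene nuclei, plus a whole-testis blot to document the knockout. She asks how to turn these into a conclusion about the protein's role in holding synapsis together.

Most people would score the percentage of nuclei with unsynapsed chromosomes and cite a weaker band as proof of deletion. Here that could falsely clear the protein of any role. Spermatocytes can lose a protein within days, with no division required. If they die and deficient precursors fail to advance, the nuclei available at four weeks mostly belong to escapers. The band could be weak simply because germ cells are missing, and spreads, which give only proportions, cannot measure that loss.

She should stain her remaining slides for the protein, then rebuild the experiment around an earlier harvest.

First, she should sample both genotypes every second day from day 0 to day 8 after dosing, favouring days 0, 2 and 4 if mice are limited. Germ cell loss in a constitutive null would be further reason to hurry.

Second, she needs target cell counts per tubule cross-section. Peanut agglutinin gives the stage, SYCP3 with H1t identifies mid-to-late pachytene, and TUNEL shows which stage is dying.

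Third, she should score protein loss separately in zygotene and pachytene. Persistently negative zygotene cells beside a dwindling, increasingly positive pachytene population suggest death or earlier arrest, although they do not prove arrest.

Fourth, and most importantly, she should compute yield as count times negative fraction and take the first day with mostly negative target cells in nearly normal numbers. Synapsis should be scored on that day, with depletion confirmed mouse by mouse. Day 2 is plausible, but comes from experience with just one gene. Steady counts with improving depletion would call for a longer series.

Finally, a claim about maintenance requires that synapsis formed before the protein went. Because pachytene spans roughly seven days, late pachytene cells on day 2 had left zygotene before the injections finished. If day 0 zygotene cells still have the protein and normal RPA2 foci, later asynapsis probably reflects a failure of maintenance.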